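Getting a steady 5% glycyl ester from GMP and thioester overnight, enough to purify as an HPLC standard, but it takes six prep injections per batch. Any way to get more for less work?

I'd make the reaction more concentrated and remove most of the unwanted material before it reaches the prep column. At 5% conversion, your injections are mostly spent on GMP, thioester and buffer.

1. Cut the volume and raise the thioester concentration, because transfer competes with hydrolysis. Try your current concentration alongside two and four times that, as solubility allows, readjusting to about pH 6.5 after mixing.
2. Sample those trials at about 2, 6 and 24 hours. The glycyl ester hydrolyses too, so overnight may be past the maximum. If the thioester runs out early, add a second portion.
3. Quench to about pH 3 with formic acid and chill, which stabilises the ester. Washing with ethyl acetate removes much of the free thiol if it is reasonably lipophilic. Test a small portion first, since concentrated GMP can gel in cold acid.
4. Try doubling the injection load, using a column that tolerates fully aqueous eluent. Collect the 2′ and 3′ esters together, as they interconvert anyway. If the separation is isocratic, stack the injections.
5. If GMP limits the loading, try a quick, cold anion exchange cleanup near pH 4. The ester is roughly neutral there and should elute ahead of GMP, provided the sample is dilute enough in salt.

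Conversion may stay low because a 5′-phosphate can slow transfer from thioesters, though this may not hold everywhere. If your standard doesn't need the phosphate, check by comparing guanosine with GMP at 2 mM, bearing in mind that guanosine's poor solubility limits the batch size.

If you need tens of milligrams, I'd switch to synthesis. Activate Boc-glycine with carbonyldiimidazole, react it with aqueous GMP, purify the protected ester and deprotect briefly with cold TFA. This takes some development, and you should confirm by NMR and coinjection that it matches your product.

For an HPLC standard alone, though, one good batch should cover hundreds of analytical runs. Quantify it by UV against GMP, freeze-dry it in single-use aliquots and store them at −80 °C, dissolving each in cold dilute acid on the day.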